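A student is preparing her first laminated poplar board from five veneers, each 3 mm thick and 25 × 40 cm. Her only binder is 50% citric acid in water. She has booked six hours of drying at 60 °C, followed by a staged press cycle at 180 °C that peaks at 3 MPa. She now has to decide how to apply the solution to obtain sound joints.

Which surfaces should she treat?

She should treat only the tops of the lower four sheets, so that acid meets untreated wood at every joint.

How much does each receive?

Each gets 134 g/m² × 0.10 m², or 13.4 g of solution.

Would treating the opposing surfaces too be safer?

No, matching coats risk severe delamination. The evidence is qualitative, and either placement or the doubled dose could be responsible. She can check by pressing replicate boards with 13.4 g on one side of each joint, 6.7 g on both, and 13.4 g on both.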